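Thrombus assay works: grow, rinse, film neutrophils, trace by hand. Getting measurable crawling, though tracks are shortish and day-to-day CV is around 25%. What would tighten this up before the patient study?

I'd start by dropping the rinse. It slows neutrophils and removes their upstream preference, probably because the attractant fades once thrombi stop growing, so healthy controls can look defective. Label hirudinated blood directly, grow thrombi for ten minutes, then film for twenty with blood still flowing at about 100 s⁻¹. Compare rinsed and unrinsed channels to see how much track length and CV change.

Then standardise the rest, although 25% is respectable for this kind of assay.

1. Fix the blood handling. Use the same anticoagulant, time of day and delay to perfusion, ideally under an hour.
2. Make the thrombi consistent. Use one collagen lot with fixed coating, shear and perfusion time, and record platelet coverage.
3. Hold the channel at 37 °C, since cooling shortens tracks.
4. Check why tracks end. If cells are still moving at the last frame, film longer. If you lose them, image every 10 to 15 seconds with focus lock. If they're slow, revisit temperature and blood flow.
5. Trace blind with fixed inclusion rules. Report direction relative to flow, plus speed and fraction migrating, which depend less on track duration than distance does.

To find where the effort will pay, run three donors on three days in duplicate and trace a few movies twice. Disagreement between tracings points to analysis, between duplicates to coating or flow, and between days to handling or biology.

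If the CV stays near 25%, design around it. Interleave patients and controls, average duplicates, and size the study on total between-person variation. If that is also 25%, about 25 per group gives 80% power for a 20% difference.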